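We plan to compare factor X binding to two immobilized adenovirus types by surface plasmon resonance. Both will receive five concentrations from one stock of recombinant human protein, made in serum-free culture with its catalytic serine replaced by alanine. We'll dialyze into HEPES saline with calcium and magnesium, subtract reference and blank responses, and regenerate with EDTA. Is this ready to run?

Whenever a comparison rests on one preparation, I ask what else it might contain, since an unlisted activity can affect samples unequally and pass for a real difference. With plasma-derived factor X, the concern is trace factor Xa. This protease disturbs measurements on certain adenovirus types, so such stocks are treated with the inhibitor GGACK and then dialyzed.

That problem requires Xa with a working active site. Your protein lacks the serine that performs catalysis, so even molecules converted to the Xa form would be inactive, and no plasma or serum is there to contribute normal enzyme. Dialyze it and run both types as planned.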